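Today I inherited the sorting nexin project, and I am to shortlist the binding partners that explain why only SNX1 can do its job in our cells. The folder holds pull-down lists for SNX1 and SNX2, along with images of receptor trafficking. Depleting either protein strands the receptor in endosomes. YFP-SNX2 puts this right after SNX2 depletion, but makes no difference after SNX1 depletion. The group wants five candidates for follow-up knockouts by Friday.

Ordinarily I would subtract the SNX2 partners from the SNX1 partners and rank the remainder, but that assumes native SNX2 cannot stand in for SNX1. All I know is that YFP-SNX2 cannot.

Does its clean self-rescue settle the matter? No, because a partly hindered protein might meet its usual demands and still fall short of its relative's. I could spend months on knockouts to explain something YFP caused.

So I first need knockdown-resistant SNX1 and SNX2 with nothing attached, and free YFP from the same plasmid to mark cells. I will put each into both knockdowns, beside empty vector and the old fusion, and score receptor location against undepleted cells. An immunoblot will tell me whether the doses are comparable.

If plain SNX2 covers for SNX1, it can substitute at that dose, and the shortlist loses its premise. If it expresses well and rescues only itself, while SNX1 corrects the SNX1 knockdown, I can start ranking. Evidence on how often tags mislead this way is thin, so Friday's report will call the question open.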